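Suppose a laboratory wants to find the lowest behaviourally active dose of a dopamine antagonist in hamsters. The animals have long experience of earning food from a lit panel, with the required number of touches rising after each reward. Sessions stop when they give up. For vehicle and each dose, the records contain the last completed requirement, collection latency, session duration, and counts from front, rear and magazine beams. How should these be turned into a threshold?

Start with what generates each number. The last completed requirement, or breakpoint, comes from a practised response to a cue. Collection latency comes from another such response. Beam counts also include spontaneous walking and exploration.

Let S be the exposure at which spontaneous movement begins to decline, and let P be the exposure at which practised behaviour does. Nothing requires them to be equal. If extensive training protects a response from dopamine blockade, then S < P. For an exposure E with S < E < P, activity falls while breakpoint and latency both remain normal. A threshold based on task scores therefore finds P and misses the active doses below it. The two kinds of behaviour need separate predictions and separate thresholds.

Next, a beam count N equals the average crossing rate r multiplied by session duration T. Because the hamster determines T by quitting, N mixes movement with persistence. Calculate r = N/T for every beam, then divide each animal's drug rate by its vehicle rate. Use vehicle sessions from the same experiment, since baseline drift would otherwise enter the ratio. A ratio reliably below one marks an active dose, whatever breakpoint does.

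Exposure depends on time as well as dose. When only activity falls, E may still be rising towards P, so pilot a longer delay before giving more drug.

Location supplies the interpretation. Working keeps an animal near the panel, so a breakpoint change accompanied only by a front-beam change suggests altered engagement. Movement contributes to every beam, so falling front, rear and magazine rates suggest general motor suppression.

Finally, check the conclusion with a second antagonist of that receptor, given its own vehicle sessions. Reduced activity alone cannot place the action in the brain. The assumption S < P rests on sparse mouse evidence, does not hold for every regimen, and has not been directly tied to training. Comparing the two thresholds will test the ordering in hamsters.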